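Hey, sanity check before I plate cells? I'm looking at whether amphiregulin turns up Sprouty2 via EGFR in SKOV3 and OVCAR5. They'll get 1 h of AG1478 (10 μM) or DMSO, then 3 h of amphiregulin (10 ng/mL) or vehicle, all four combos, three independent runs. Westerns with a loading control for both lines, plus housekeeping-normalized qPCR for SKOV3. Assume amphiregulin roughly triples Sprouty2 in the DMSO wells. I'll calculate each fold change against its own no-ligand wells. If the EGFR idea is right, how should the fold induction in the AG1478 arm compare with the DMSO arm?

AG1478 competes with ATP at the EGFR kinase domain, so amphiregulin can still bind, but the receptor can't fire the ERK signalling that drives Sprouty2 transcription. An hour at 10 μM should shut it down thoroughly. That's well above what EGFR needs, so could you be hitting other kinases too? Possibly, but to mislead you, amphiregulin would have to induce Sprouty2 without EGFR, through something else the drug happens to block. Amphiregulin is an EGFR-selective ligand, and even its signalling through HER2 heterodimers starts at EGFR, so that's unlikely here.

If you're right, induction should drop from about threefold with DMSO to about onefold with AG1478, meaning little or no response to ligand. You should see that on the Westerns in both lines and in the SKOV3 qPCR. AG1478 may also lower basal Sprouty2 by silencing autocrine signalling, but dividing by the inhibitor-only wells accounts for that. Compare the log fold changes between arms across your three runs, and go ahead and plate.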